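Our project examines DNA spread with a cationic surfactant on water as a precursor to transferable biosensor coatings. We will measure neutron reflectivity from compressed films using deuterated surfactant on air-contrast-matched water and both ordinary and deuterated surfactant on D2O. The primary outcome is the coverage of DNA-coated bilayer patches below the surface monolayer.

The analysis will test whether coverage is common to the three preparations. In some polyelectrolyte/surfactant films, substantial patches in two contrasts go undetected in a third, so automatic sharing could bias the outcome. Neither the size nor the direction of any effect is established for DNA.

We will first simulate each contrast from zero to above the anticipated coverage, calculating layer scattering length densities as volume-weighted sums corrected for proton exchange. The zero model will omit the bilayer and its underlying DNA while retaining monolayer-bound DNA.

Two fits will follow. Both will share chain, headgroup and bound-DNA parameters and all thicknesses, with equimolar chains and headgroups. The first will also share the bilayer and underlying DNA fractions. The second will free those fractions by contrast, down to zero, and will be adopted only if clearly better.

Low-Q surfactant excess on air-contrast-matched water will check that composition alone. Any zero will be reported as no patches resolved, since deuterated bilayer is nearly invisible in D2O. Differences will prompt replicate films and ellipsometry on every composition.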